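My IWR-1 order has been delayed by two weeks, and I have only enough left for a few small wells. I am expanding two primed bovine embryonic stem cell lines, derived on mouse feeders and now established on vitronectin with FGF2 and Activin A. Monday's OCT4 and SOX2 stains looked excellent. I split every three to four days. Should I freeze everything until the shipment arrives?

Freeze backups, but keep growing. The IWR-1 requirement seen on feeders probably reflects their WNT. Under your conditions, both markers should last at least four passages without it, although outcomes vary between labs. Use your remaining stock to check: run small wells with and without 2.5 µM IWR-1, crossed with 3 µM CHIR99021 to stimulate WNT, plus an inhibitor-free feeder control. Stain after four passages. Expect losses only on feeders and with unopposed CHIR99021. If omission alone causes loss on vitronectin, return to your backups. Resume IWR-1 on delivery, since long-term omission remains unvalidated.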